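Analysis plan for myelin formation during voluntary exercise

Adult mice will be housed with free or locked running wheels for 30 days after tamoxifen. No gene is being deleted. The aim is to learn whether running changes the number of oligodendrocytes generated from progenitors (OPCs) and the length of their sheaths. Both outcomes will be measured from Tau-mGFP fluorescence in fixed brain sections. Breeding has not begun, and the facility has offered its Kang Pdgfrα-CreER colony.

Sheaths will be traced using Rivers Pdgfrα-CreERT2, which labels a subset of OPCs and their descendants. PDGFRα-positive cells will therefore be excluded from oligodendrocyte counts. The offered Kang line, despite its specificity with Rosa26-YFP, risks pervasive, unscorable Tau-mGFP signal that fewer tamoxifen doses are unlikely to cure. As support for this concern is sparse, a pilot with vehicle and Cre-negative controls will verify single-cell resolution on days 7 and 30. Any effect on cell production, or its absence, will be checked by EdU and CC1 co-labeling in Kang animals carrying no Tau-mGFP.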